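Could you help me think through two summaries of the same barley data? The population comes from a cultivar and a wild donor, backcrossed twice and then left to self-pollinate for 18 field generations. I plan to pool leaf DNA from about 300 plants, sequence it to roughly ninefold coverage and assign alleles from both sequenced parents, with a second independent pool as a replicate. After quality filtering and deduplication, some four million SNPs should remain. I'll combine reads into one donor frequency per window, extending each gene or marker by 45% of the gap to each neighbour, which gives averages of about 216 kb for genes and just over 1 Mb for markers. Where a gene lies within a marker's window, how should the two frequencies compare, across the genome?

Two backcrosses followed by selfing leave long donor segments, because heterozygosity halves each generation and crossovers soon stop reshuffling anything. Could a 1 Mb window still blend different frequencies? That would need many breakpoints inside it. Barley averages roughly 0.2–0.3 cM per Mb, and even distal regions reach only a few, so very few plants will switch ancestry within a window. The longest windows tend to lie near centromeres, where recombination is scarcest.

The two frequencies should therefore agree closely along the chromosomes, typically within a few percentage points. A gene window with roughly 200 SNPs supplies over a thousand allele observations, and SNP-poor windows will simply scatter more around the marker value.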